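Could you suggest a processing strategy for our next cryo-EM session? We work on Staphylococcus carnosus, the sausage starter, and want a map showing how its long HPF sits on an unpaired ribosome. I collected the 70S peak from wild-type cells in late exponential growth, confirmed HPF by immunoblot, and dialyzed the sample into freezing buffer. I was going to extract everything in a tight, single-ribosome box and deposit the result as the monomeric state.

Sort your particles into paired and unpaired ribosomes before calling any map monomeric. Your 70S sample could contain abundant 100S dimers by the time it is frozen. The likely reason is that HPF binds as a two-copy unit, leaving one arm available to catch a vacant ribosome later. A tight box would crop away the partner and let half-dimers pass as singles.

Start by inspecting whole micrographs. Tally pairs, D, and singles, M, and use 2D/(2D+M) to estimate how much of your particle stack would come from pairs. Extract with enough room to see a neighbor, and check whether the small subunits meet in a recurring way. Compare the software's assignments with your own, and select manually if it cannot separate the populations. Refine them separately with a soft mask on one ribosome, keeping the dimers as a useful second structure.

For a sample that stays unpaired, use a strain whose HPF lacks the C-terminal dimerization domain. I am extrapolating from another species, so rerun some dialyzed material on a gradient to see whether 100S appears.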